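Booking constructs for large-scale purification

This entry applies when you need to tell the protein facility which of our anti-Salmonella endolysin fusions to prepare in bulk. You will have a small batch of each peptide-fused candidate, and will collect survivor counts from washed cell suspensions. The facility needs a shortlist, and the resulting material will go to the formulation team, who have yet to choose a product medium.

A survivor count reflects the assay liquid as well as the enzyme. One fusion, ENDO-1252/KL9P, appears inactive against an *S.* Enteritidis strain in 20 mM Tris-HCl at pH 7.4, although it kills in HEPES at that pH and in Tris at pH 8.0. How widely this applies is an open question, but a shortlist drawn from one buffer risks omitting a working protein.

1. Test every candidate in four conditions: 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. This is the essential step, as changing either factor can expose activity. Add pH 9.0 and distilled water if the batch allows.
2. Start with washed cells near 10⁶ CFU/mL and one dose, normally 20 µM. Equal inputs make the conditions comparable.
3. Minimise salt carryover. The fusion named above does not kill appreciably in saline or PBS at pH 7.4.
4. Match each tube with one given an equal volume of enzyme-free storage buffer. This lets you spot liquids that kill unaided.
5. Incubate at 37°C and count at 0, 3, 6 and 12 hours. Stopping at one hour can overlook a slow effect.
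6. Subtract log10 treated CFU/mL from log10 control CFU/mL. Exclude conditions with dying controls, where the loss cannot be credited to the enzyme.
7. Confirm hits in independent cultures, so that a plating error does not claim a purification slot.
8. Titrate hits twofold from 2.5 to 40 µM for 6 hours in a condition that works. The top dose is not necessarily the best, which affects how much you order.

A candidate that already kills reproducibly in the usual buffer needs no extra buffers to count as active. Remove candidates that fail throughout, and file their test conditions. Shortlist those with confirmed killing in any condition, and have the formulation team test them in the intended medium as soon as it is chosen.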